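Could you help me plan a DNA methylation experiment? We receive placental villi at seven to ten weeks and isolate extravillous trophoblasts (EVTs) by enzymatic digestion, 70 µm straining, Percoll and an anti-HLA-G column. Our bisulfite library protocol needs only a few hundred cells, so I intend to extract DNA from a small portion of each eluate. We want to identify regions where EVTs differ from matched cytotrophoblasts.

Pick those few hundred cells under a microscope. A random portion of eluate can include syncytiotrophoblast fragments, which label weakly for HLA-G and accompany EVTs through all your purification steps. Each brings roughly 5–15 nuclei, so it contributes several cells' worth of DNA and pulls methylation estimates towards the syncytial pattern. Repeating the selection may just recover the same fragments.

First, collect each eluate in about 1 mL of cold buffer on ice. Add Hoechst to a sample and classify several hundred objects, using bright field to see their outlines. Record the diameters of the small cells with one nucleus and of the multinucleated bodies, usually around 25–80 µm. Do this for every placenta, since evidence on the carryover is thin and its extent probably depends on digestion.

Next comes the decisive step. Spread the suspension in a shallow layer and transfer small cells to fresh buffer with a micropipette, taking extra for quality checks. Put fragments in another tube as a syncytial reference. Should you later need more cells than you can pick, try a strainer between the two sizes, near 20 µm. Validate it and the working volumes yourself, because fine mesh may exclude large EVTs, while 40 µm admits small fragments.

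Then recount the collected cells. If none of 600 objects is a fragment, the 95% upper limit is about 0.5%. Keep some cells for HLA-G and hCGβ staining and some for RNA. Centrifuge the rest at 300 × g for 5 minutes at 4°C, wash in 1 mL of cold PBS, centrifuge again, remove the liquid and lyse at once.

Finally, confirm that the RNA shows strong HLA-G and MMP2 and much lower CGB-family expression than the fragments. Screen VIM, CD68 and HBB for stroma, macrophages and erythroid cells. Do not reject samples for CSH1 or PSG expression, which also occurs in EVTs.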